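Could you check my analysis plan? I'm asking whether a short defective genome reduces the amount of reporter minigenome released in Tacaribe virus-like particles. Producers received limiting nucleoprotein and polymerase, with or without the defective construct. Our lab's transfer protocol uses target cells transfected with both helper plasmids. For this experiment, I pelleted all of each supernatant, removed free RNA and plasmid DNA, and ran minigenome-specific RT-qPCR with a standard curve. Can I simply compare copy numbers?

Yes, you can. Helper plasmids can hide interference when you read reporter activity in supplemented target cells, which is why untransfected targets are preferred for testing carryover. Your particles went straight to RNA measurement, so no target cell could have affected the result.

Check that the controls without reverse transcriptase are clean and that samples fall within the standard curve. Convert to copies per milliliter of supernatant, then divide the defective-genome value by its matched control for each independent preparation. Report that ratio, with its uncertainty, as relative release of packaged minigenome.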